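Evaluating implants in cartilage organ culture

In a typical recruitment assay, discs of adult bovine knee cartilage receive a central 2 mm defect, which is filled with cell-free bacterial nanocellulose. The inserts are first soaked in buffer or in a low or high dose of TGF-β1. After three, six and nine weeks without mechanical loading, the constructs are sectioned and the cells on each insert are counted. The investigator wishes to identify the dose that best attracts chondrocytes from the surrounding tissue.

Selecting the highest count risks selecting the worst-preserved cartilage. Colonizing cells are thought to emerge largely from the articular surface as it breaks down in culture, so a dose that stabilizes the matrix can reduce their supply.

Every count therefore requires an erosion grade from the same vertical section. A blinded observer assesses the complete articular surface, with freshly fixed discs as a reference. Grade 0 denotes a smooth surface, grade 1 loss of the outermost lamina splendens, grade 2 moderate superficial erosion and grade 3 complete surface loss.

Both variables are summarized per disc and plotted by dose and week. Doses are compared directly and then among discs of similar grade and culture age. Counts that fall together with erosion suggest protection and do not exclude attraction. Counts that rise without added erosion are better evidence of recruitment, although proliferation may contribute. Where grades scarcely overlap, the mechanism remains unresolved.

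Laboratories disagree on this association, and the matched analysis lacks validation. Readers should confirm the pattern in their own material from several animals.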